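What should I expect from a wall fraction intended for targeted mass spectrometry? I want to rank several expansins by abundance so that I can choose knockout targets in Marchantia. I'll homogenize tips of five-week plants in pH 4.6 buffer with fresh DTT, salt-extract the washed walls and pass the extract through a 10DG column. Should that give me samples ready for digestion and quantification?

Expect a dark brown or almost black extract despite the DTT, and expect it to stay dark after the column. I wouldn't choose knockouts from that preparation.

Homogenizing with a combination of PVPP, 20 mM DTT and 10 mM TCEP gives light brown samples that work for proteomics. TCEP probably helps, but that isn't settled. Test the combination on several grams alongside a TCEP-free control, with 1% PVPP in both and pH matched after mixing. Base your ranking on the preparation that remains pale and delivers adequate protein and clean bands.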